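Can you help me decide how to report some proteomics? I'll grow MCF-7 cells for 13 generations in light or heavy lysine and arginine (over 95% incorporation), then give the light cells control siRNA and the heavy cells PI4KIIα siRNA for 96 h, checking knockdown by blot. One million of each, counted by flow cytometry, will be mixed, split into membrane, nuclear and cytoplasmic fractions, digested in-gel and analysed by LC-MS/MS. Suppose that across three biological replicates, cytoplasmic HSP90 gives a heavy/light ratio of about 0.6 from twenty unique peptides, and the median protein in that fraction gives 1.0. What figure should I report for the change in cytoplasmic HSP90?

Besides the knockdown, the two populations differ in their isotope label and in their handling before mixing. After mixing, they share fractionation, digestion and chromatography, so losses at those stages should cancel.

Mixing error is the first candidate. Equal cell counts need not contain equal protein, but a counting error or a difference in cell size would shift the whole distribution. Explaining 0.6 would require a 40% shortfall in heavy material, whereas the median cytoplasmic protein reads 1.0. If that median was set by software normalisation, the same correction has already removed the common error from HSP90.

Labelling errors need a closer look because they do not always cancel. Incomplete incorporation moves heavy-cell signal into the light channel, but even at 95% it turns a true 1.0 into only about 0.95/1.05, or 0.90. After 13 generations, it should also affect HSP90 and the median protein alike. Conversion of heavy arginine to proline lowers the heavy signal specifically in proline-containing peptides. However, HSP90 is not proline-rich, and a 40% deficit across twenty peptides would require extensive conversion that would be conspicuous in other proteins. The proline-free peptides provide a check within the existing data. Interference from co-eluting ions is similarly implausible across so many peptides and three replicates.

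The remaining limit concerns scope. Movement of HSP90 into the membrane or nuclear fraction would lower its cytoplasmic ratio without changing the cellular total. That would still be a real cytoplasmic decrease, and the other two fractions can show whether it occurred.

The figure to report is a heavy/light ratio of about 0.6, meaning roughly 40% less cytoplasmic HSP90 after 96 h of PI4KIIα siRNA than after control siRNA (log2 ratio about −0.74). No further correction is warranted. It should be accompanied by the spread across the three replicates, the fraction median of 1.0 and the isoform identified by the twenty peptides.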